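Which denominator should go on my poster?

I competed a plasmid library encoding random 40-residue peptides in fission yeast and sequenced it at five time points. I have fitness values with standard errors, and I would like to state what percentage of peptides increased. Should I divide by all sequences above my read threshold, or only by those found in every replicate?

Best answer: Cluster the sequences by similarity first, and divide by the number of families. Near-identical mutants can pass both your filters, and one lineage may fill a fifth of your list, skewing the percentage and overstating its precision. Your library may differ, so check. Compute pairwise edit distances, including flanks, and use single linkage at a cutoff where the groups are stable. Keep each family's member with the lowest standard error. Calculate the percentage rising significantly, and its interval, from those representatives alone. Label it as a percentage of detectable families.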